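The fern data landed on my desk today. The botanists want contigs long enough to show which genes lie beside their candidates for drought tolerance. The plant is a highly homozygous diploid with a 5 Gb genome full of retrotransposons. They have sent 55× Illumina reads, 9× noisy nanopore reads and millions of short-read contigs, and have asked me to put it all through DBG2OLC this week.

A rushed run with every contig could break up gene neighbourhoods and lose sequence, because collapsed retrotransposons would anchor unrelated long reads together. I will first plot contig depth against length and see where the long contigs gather. I will retain those above about 300 bp and within roughly 0.5 to 1.5 times that depth, which also sheds likely errors. Losing most contigs is acceptable, since the long reads still carry that sequence. The benefit is unproven for this fern, so I will compare N50, total length and BUSCO against an unfiltered run.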